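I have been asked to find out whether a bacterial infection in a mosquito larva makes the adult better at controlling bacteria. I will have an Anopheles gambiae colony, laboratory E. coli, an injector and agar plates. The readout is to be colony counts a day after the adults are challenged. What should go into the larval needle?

It should be live E. coli. Heating the cells first would avoid carrying infection through metamorphosis, but in this species it leaves adult counts barely changed, so I could wrongly conclude that infection does nothing. Live cells cut counts by roughly 60–80%. Even undegradable microspheres cut them by about 60%, though that answers a question about particles.

I'll give early fourth instars about 34,000 colony-forming units in 69 nL of LB, then compare challenged adults, by sex, with untreated and broth-injected controls. Heat-killed cells get a comparison group and nothing more.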